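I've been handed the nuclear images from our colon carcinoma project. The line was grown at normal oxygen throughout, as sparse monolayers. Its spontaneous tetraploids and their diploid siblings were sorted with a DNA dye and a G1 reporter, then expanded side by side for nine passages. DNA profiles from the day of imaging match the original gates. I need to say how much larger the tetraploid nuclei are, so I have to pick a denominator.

I should use the sorted diploids as my reference and divide the tetraploid median area by theirs. I would hesitate if they had been through severe hypoxia before sorting. Such cells can look normal at first, then develop enlarged nuclei over later passages, which hides the difference and calls for a never-exposed, passage-matched reference. But these cultures have had normal oxygen all along, so my diploids already are that reference, and their ploidy was checked at the passage of use. I'll plot both distributions and report the ratio.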